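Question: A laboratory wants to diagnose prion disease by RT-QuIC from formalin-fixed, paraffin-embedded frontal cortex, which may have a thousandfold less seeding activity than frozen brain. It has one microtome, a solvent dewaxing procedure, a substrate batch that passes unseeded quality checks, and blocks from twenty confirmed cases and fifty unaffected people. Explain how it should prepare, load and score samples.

Model answer: Faulty substrate is an unlikely obstacle, because this batch passes its unseeded checks.

The difficulty is that a faint signal invites a large input. More input improves a diagnosis only if it widens the gap between affected and unaffected specimens, which reagent blanks cannot show.

Unlike concentrated frozen brain, dewaxed brain amplifies at 10⁻² and 10⁻³ tissue. The main risk there is signal in negatives, which varies between laboratories for unknown reasons. The microtome can also transfer prions between blocks. Choosing whichever load detects the most cases could therefore misdiagnose unaffected people.

The laboratory should deface every block with a new blade and sample with another. It should titrate cases and negatives, matched for processing including formic acid, from 10⁻² to 10⁻⁸, cleanly recutting any reactive negatives. It should then select the one dilution giving the clearest separation, beginning with 10⁻⁴ tissue (1:1,000 of a 10% homogenate), at 2 µL into 98 µL in four wells.

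A positive needs at least two rising wells and an average maximum fluorescence above the negatives' mean plus five standard deviations. A lone rising well calls for four more, with all eight judged together. It also calls for a clean recut, since carry-over can persist through repeats.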